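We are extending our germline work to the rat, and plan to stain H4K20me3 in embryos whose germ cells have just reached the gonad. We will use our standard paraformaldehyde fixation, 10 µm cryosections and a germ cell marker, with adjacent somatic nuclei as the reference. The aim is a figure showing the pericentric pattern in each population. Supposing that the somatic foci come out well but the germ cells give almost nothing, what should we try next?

In that event your only evidence that the method works would come from different cells than the ones in question. Processing can leave a target visible in one cell type and hard to detect in another, so a good internal reference can lend authority to a false negative.

Mouse germ cells at the comparable stage, day 11.5, behave this way. Routine sections can show almost no H4K20me3 or H3K9me3 when both are merely reduced, perhaps because epitope availability changes. For rat this is only a suspicion, but if it holds, your figure would present a decrease as a disappearance.

I would try more fixation first. That is what preserves the mouse signal, whereas citrate retrieval alone does not prevent the false H4K20me3 loss in paraffin. Take adjacent cryosections and wash out the embedding medium. Post-fix one set in 4% paraformaldehyde for 30 minutes at 37 °C, and another for ten minutes at room temperature, which is too little in mouse. Stain and image them together. If preparation is responsible, germ cell foci should emerge in the first set.

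Whatever the slides show, make drying-down nuclear spreads from fresh rat gonads as well. Call the mark lost only if it is missing from both the spreads and the thoroughly post-fixed sections.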